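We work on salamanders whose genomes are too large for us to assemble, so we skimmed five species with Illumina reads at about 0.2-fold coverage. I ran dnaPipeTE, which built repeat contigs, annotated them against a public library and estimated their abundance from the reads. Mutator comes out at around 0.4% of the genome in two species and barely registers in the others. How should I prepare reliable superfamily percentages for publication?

Most people would first resample the reads and tighten the matching threshold. That tests the stability of the percentages, but the names still pass from library to contig to read. One misclassified reference could account for your entire Mutator fraction, and vertebrate entries with that name often lack transposase support.

1. Collect the contributing contigs and the library consensuses that named them.
2. Translate them in six frames and compare them with trusted Mutator-like, hAT and P transposases, keeping the tested entries out of your references.
3. Add candidates to a curated DDE domain alignment with MUSCLE. Inspect the catalytic triad and adjacent blocks, and place doubtful but alignable sequences in a maximum-likelihood tree.
4. Make sure that known, divergent Mutator-like elements withheld from your references pass.
5. Sum read abundance over validated families, and list the remainder as unconfirmed.

Should nothing pass, publish "none confirmed" with the raw percentage in a footnote. Short contigs and nonautonomous elements can lack the domain, so this would not show that your salamanders have no Mutator elements.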